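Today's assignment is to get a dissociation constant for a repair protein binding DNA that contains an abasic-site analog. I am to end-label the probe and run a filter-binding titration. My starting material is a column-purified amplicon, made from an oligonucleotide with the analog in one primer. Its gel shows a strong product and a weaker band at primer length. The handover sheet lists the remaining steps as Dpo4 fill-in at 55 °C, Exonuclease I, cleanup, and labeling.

A filter reports label without reporting length, so any short duplex in my probe could distort both the fraction bound and the fitted constant. That sheet could produce such duplexes. During digestion at 37 °C, the leftover primers can pair and be extended by Dpo4 before the nuclease destroys them. The resulting dimers would resist digestion, might survive cleanup, and could take up label.

I will therefore insert a column directly after fill-in to get rid of Dpo4 and dNTPs. Brief heating would not disable this polymerase. With the eluate in 1X ThermoPol, I will use 0.5 µl of Thermolabile Exonuclease I per 100 µl for 4 minutes at 37 °C. Then come ice, 1 minute in a block already at 80 °C, and a last column with two washes.

I cannot predict how much dimer my primers would form, as the evidence is only qualitative. Labeling will wait until native and denaturing gels of undigested and digested samples show that the primer is gone and nothing new has appeared beneath the probe.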